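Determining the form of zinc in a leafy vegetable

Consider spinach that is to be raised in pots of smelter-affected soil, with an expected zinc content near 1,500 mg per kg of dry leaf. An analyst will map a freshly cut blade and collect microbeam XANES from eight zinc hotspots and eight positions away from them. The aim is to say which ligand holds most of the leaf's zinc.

Point spectra establish local chemistry, and should be reported with their relative zinc loading. Even close agreement among all sixteen does not make them a whole-leaf result. In such spinach, spectra on and off hotspots can be unexpectedly similar, while hotspots suggest histidine and ground bulk tissue suggests malate. The microbeam may overlook dilute zinc, although grinding or differences between beamlines could also produce the gap.

A whole-leaf claim should therefore rest on a bulk spectrum. Ground fresh tissue provides one, but has not been shown to be more faithful than the microbeam. When the dominant ligand is the object of the work, measure the points and a broad intact area on a single beamline, then grind and remeasure that tissue. Use zinc foil calibration and identical standards throughout, and inspect repeat scans for damage.

An intact spectrum that cannot be fitted as a mixture of the points reveals a missed pool, whereas a change on grinding reveals a preparation artifact. Extend the point results to the whole leaf when all of these measurements agree.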